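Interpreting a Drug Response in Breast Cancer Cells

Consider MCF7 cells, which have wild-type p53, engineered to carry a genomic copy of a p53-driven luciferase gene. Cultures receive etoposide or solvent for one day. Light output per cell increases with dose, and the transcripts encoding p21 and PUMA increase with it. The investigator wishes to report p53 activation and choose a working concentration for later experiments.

Concordant reporter and transcript results can mislead when a drug intercalates and dislodges histones, because disrupted chromatin can be transcribed without p53. Findings on that effect differ among laboratories, and anyone using such a drug should check it in p53-deficient cells.

Etoposide, however, produces breaks through topoisomerase II while leaving nucleosomes in place. The ordinary interpretation therefore holds. Report p53 activation, calculate induction as treated signal per cell divided by solvent signal per cell, and choose the lowest concentration that gives a strong, reproducible response with acceptable viability.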